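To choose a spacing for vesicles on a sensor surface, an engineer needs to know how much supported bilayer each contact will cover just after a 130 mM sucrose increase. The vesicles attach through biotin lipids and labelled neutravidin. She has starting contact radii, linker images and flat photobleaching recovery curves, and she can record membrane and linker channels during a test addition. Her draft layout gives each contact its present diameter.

The required space follows from where the bonds go. Flat recovery curves show only that thermal motion is negligible. Water expelled by this shock raises blisters, which stretch bonds and drive them aside intact. The contact develops linker-free holes and spreads, so its present diameter is too small an allowance.

Let A₀ be the starting area, F the new footprint and f the fraction of F occupied by holes. The adhered area is F(1 − f). If bonds are conserved, corrected brightness in the adhered regions obeys I₀A₀ = I₁F(1 − f). Hence:

F = A₀(I₀/I₁)/(1 − f).

Brightness often changes little, so the radius grows by about 1/√(1 − f). Allowing for up to half the patch to blister gives roughly 1.4 times the starting radius. Crowded bonds confine smaller holes to the margin, but those holes still count.

During her test, she should match holes to membrane domes, measure f and verify that total linker signal is conserved, since evidence for that is limited. This allowance covers early contacts only, and the vesicle bodies also need clearance.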